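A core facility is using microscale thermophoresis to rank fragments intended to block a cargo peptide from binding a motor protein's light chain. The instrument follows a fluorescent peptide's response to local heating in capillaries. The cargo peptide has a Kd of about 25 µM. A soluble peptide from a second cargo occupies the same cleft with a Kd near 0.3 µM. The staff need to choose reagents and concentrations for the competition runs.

Normalized fluorescence averages the free and bound tracer responses, so displacement can change it by at most f × ΔS, where f is the starting bound fraction and ΔS is the difference between those responses.

Mass action requires free protein equal to Kd × f/(1 − f). Adding the protein held by tracer, whose total concentration is L, gives

P = Kd × f/(1 − f) + f × L.

At f = 0.5 and L = 0.02 µM, labeling the first cargo requires about 25 µM protein, which soaks up inhibitor and raises IC50. Labeling could also make that peptide insoluble. The second cargo requires only 0.31 µM. Since either reports occupancy of the cleft, label the second and leave the first unlabeled.

Confirm the tracer's solubility, measure its Kd in the capillaries with DMSO present, and recalculate P. Titrate the first cargo to about 500 µM, twenty times its expected inhibition constant. Require a sigmoidal return toward the free-tracer response, and retain this as the positive control.

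Rank fragments by fitting the full competitive equilibrium. Confirm them against the first cargo by pull-down, remembering that fragments selective for it may be missed.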